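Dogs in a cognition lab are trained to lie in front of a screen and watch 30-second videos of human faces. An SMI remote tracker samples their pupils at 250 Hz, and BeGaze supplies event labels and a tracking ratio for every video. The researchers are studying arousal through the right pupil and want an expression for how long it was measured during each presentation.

The natural first attempt is R × T, the tracking ratio times the duration. To see what that contains, divide T into measured time M, time labeled as blinking B, and other lost time L:

T = M + B + L.

SMI penalizes only the last term, so approximately

R = (M + B)/T, and therefore M = R × T − B.

The product is too large by B. This would matter little if B held only real blinks, each lasting a fraction of a second. However, a turned head can hide the pupil just as an eyelid does, and the detector apparently sets no ceiling on blink length. Suppose R is 0.98 and B is 11 seconds. Then M is 29.4 − 11 = 18.4 seconds, and over a third of the video is unmeasured.

Since R cannot reveal B, obtain M directly. Count the N raw right-eye samples with positive diameter and no blink label, giving M = N/250 and coverage = M/30. Inspect that eye's longest blink too, initially rejecting videos where it exceeds 5,000 ms. This threshold rests on limited human data, so check it against the dogs' own blink durations.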